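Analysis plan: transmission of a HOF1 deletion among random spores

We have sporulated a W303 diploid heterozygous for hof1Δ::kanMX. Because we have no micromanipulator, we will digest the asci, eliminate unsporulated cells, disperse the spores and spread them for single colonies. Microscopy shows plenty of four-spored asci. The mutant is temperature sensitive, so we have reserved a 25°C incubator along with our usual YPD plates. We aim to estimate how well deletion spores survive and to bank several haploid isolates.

Random spore counts arise from two events. Meiosis gives the deletion to half the spores, and the plate then determines which spores become colonies. Dead spores leave no visible gap, so their loss is easily mistaken for poor transmission. In W303, hof1Δ spores die on YPD at 25°C, even with extra adenine, whereas most grow on synthetic glucose medium at that temperature. We will therefore replace the YPD from the first plating onward.

1. We will pour synthetic complete plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. They will be nonselective so that wild-type spores provide a reference.
2. We will spread the spores directly on these plates and incubate at 25°C or slightly below, since the mutants fail at 30°C even on this medium.
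3. We will allow four to seven days, waiting longer if small colonies are still emerging.
4. We will genotype colonies of all sizes by PCR, excluding any that carry both alleles. Patches, stock cultures and later crosses will stay on synthetic medium at the same temperature.
5. We will calculate recovery as mutant colonies divided by wild-type colonies, expecting a value near one. If it is low, we will split one spore preparation between rich and synthetic plates, each at 25°C and a cooler temperature, and adopt the condition with the best ratio.
6. We will promptly freeze several independent mutants of typical small size, because unusually vigorous ones may have adapted or acquired suppressors.

Every survival estimate will be reported with its medium and temperature, and missing mutants will not be taken as proof that the gene is essential. The mechanism of the medium effect is unknown, so we will not extend our conclusions to other genes or backgrounds.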